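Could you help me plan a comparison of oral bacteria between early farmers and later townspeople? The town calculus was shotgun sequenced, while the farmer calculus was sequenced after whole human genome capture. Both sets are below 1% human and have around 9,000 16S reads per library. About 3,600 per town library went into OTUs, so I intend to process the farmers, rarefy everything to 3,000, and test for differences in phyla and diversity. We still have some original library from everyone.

Revisit the 3,000 cutoff first, because it could discard most of your farmers. Matching 16S totals can mislead, as capture may halve the assignment rate even in calculus with very little human DNA.

1. Multiply the captured 16S count by the shotgun rate and a retention factor of 0.5. Borrowing the town rate, 9,000 × 0.4 × 0.5 predicts about 1,800 assigned reads.

2. Treat that factor as provisional, since support for it is limited. Shotgun sequence several original farmer libraries, analyze both versions alike, and divide the captured assignment rate by the uncaptured one.

3. Choose the cutoff from actual assigned counts, perhaps near 1,500. To keep 3,000, roughly double the farmer sequencing, after checking that duplication leaves new molecules to find.

4. Compare the farmer pairs at matched depth. Their phylum proportions will probably agree, which would support your phylum test.

5. Verify diversity separately in those pairs. Period and laboratory treatment coincide in your design, so a capture effect could pass for historical change. If the pairs disagree, use shotgun data throughout.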